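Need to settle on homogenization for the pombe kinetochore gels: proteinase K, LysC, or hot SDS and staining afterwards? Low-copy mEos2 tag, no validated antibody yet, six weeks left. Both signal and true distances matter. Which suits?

I'd use mild proteinase K, which can preserve enough low-copy mEos2 for PALM, with hot SDS as backup. SDS loosens dense assemblies such as kinetochores while retaining protein to label, but destroys mEos2 fluorescence, and GFP antibodies won't recognise it. LysC preserves fluorescence, with more risk of an underexpanded kinetochore.

1. Fix your current strain and remove the wall with Lallzyme MMX (start at 100 mg/mL in buffered 1.2 M sorbitol, pH 5.8, two hours, 30°C). Omit protease inhibitors, since Lallzyme's own protease activity appears to supply part of the homogenization. Protect the tag instead by skipping detergent before wall digestion and adding 0.05% fresh glutathione during gelation to scavenge radicals.

2. Anchor with 0.1 mg/mL AcX, gel and digest for 30 minutes at 37°C with 3 U/mL proteinase K, measured by casein assay. Check for even, fivefold expansion, raising the dose only if needed.

3. Run one LysC pilot alongside, digesting overnight at 37°C. Keep both dark and compare foci with unexpanded cells.

4. Start backup tagging now with 3xHA or 3xV5, which have dependable antibodies that recognise denatured protein. Allow two to three weeks, including checks of growth and thiabendazole sensitivity.

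5. For SDS (U-ExM), fix, remove the wall completely and anchor overnight in 0.7% formaldehyde with 1% acrylamide at 37°C. After gelation, denature for 90 minutes at 95°C in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 9. Tubulin and NHS ester staining should show intact spindles and spindle pole bodies at about fourfold expansion.

6. Stain the new strain overnight, starting around 2 to 5 µg/mL primary antibody, with an untagged control. Borrowing an existing HA-tagged kinetochore strain would let you test this sooner.

7. Commit by the end of week four, choosing on the fraction of cells with detectable foci and the consistency of distances between gels. That leaves two weeks for three independent preparations.

For distances, calibrate each gel against nuclear diameter, then check a known kinetochore spacing if you can, because a fully expanded nucleus doesn't prove that the kinetochore expanded equally. Staining afterwards cuts the effective antibody offset about fourfold. Correct chromatic shift with beads for any two-colour measurement.

If no route gives reliable foci, unexpanded PALM on your existing strain is a sound fallback.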